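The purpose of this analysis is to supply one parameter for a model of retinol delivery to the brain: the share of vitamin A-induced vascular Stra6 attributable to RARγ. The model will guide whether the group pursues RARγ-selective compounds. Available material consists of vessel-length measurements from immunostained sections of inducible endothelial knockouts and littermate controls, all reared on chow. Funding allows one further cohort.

The existing knockout-to-control ratio will not set this parameter. Stra6 induced before deletion can persist for weeks, which could understate RARγ's share and wrongly end the project. The new cohort will lack dietary vitamin A from embryonic day 14, undergo deletion at four weeks, and be refed from five weeks until collection at six. Subgroups of both genotypes will remain depleted. The parameter will be 1 − (knockout refed − knockout depleted) / (control refed − control depleted), provided deletion, low baselines and control recovery are confirmed. Predictions will cover induction only, since established expression may behave differently.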